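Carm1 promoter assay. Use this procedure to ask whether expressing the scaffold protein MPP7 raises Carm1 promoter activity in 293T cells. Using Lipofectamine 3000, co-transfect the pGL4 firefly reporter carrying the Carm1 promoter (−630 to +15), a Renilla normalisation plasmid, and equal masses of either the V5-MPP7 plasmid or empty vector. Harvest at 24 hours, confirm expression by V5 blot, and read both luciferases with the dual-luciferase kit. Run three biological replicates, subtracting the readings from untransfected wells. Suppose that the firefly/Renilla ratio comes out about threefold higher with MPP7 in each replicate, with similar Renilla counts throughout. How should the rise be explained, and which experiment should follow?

I first ask what differs between the wells besides MPP7. Equal masses give more copies of the smaller empty vector, which could compete for transcription factors, while only the MPP7 wells bear the cost of making extra protein. The ratio cancels these effects only if both reporters feel them equally, which isn't guaranteed. But Renilla is steady, so the rise lies in firefly rather than a shrinking denominator. Competition would have to suppress one promoter threefold while sparing the other, which seems unlikely from a modest difference in plasmid copies.

Could any overexpressed scaffold do this? Empty vector doesn't exclude that, but a general change in transfection, translation or cell health should usually move Renilla too. A firefly-specific effect is possible, although pGL4 has been stripped of many cryptic transcription factor sites, and I see no reason for MPP7 to stabilise luciferase. Neither is a likely source of a consistent threefold rise. A related scaffold might share the activity, but that wouldn't make MPP7's effect false.

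I would therefore read the result as MPP7 raising the activity of this Carm1 promoter fragment in 293T cells. Since MPP7 has no recognised DNA-binding domain, it probably acts through partners that regulate transcription. Next I would map the responsive element with deletions across −630 to +15, then mutate candidate sites, testing each construct with and without MPP7 and including a minimal-promoter pGL4 for comparison. Losing induction while retaining measurable basal activity would identify the element and suggest which factor to knock down.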